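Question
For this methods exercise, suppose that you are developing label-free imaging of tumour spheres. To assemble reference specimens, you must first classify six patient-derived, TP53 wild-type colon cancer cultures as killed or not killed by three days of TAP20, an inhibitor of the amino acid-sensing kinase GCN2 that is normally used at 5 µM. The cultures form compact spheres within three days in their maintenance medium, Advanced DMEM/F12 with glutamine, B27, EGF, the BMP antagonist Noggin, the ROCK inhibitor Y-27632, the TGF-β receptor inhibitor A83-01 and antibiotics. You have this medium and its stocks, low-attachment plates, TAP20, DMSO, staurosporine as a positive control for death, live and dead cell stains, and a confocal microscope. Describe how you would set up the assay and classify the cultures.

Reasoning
The simplest assay would grow spheres for three days and add TAP20 to the same wells. Freshly dissociated cells benefit from that medium, because Y-27632 suppresses the death that follows detachment, while A83-01 blocks TGF-β signals that can arrest or kill them. Once the spheres are compact, though, both inhibitors would be carried into an assay of death. ROCK inhibition also suppresses apoptotic blebbing and fragmentation, which label-free imaging may depend on. A sensitive culture could therefore survive or die with an atypical appearance, and staurosporine is probably too overwhelming to reveal partial protection.

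TAP20 next has to reach its target. A small molecule should penetrate modest spheres within three days, so access worries me little. Rich medium could leave GCN2 fairly idle, but compact, growing spheres can create their own amino acid demand, and deliberate starvation would add another cause of death. I would keep the nutrients unchanged. Wild-type TP53 leaves one route to apoptosis available without guaranteeing a response, so it cannot supply the labels.

The carried-over inhibitors remain the avoidable risk. I do not know that they would mask TAP20, and labs report mixed results on killing by GCN2 inhibition, but established cancer spheres can usually spare them for three days.

I would form similarly sized spheres in maintenance medium, wash them, and transfer them to medium made without Y-27632 and A83-01. Triplicate wells would receive 5 µM TAP20, matched DMSO or staurosporine, in three independent runs. A DMSO group kept in complete medium would show whether withdrawal itself harms a culture. At 72 hours, I would add the stains without washing, so that shed dead cells remain, and measure the dead fraction in confocal stacks to a consistent depth.

Provided the vehicle spheres stay healthy and staurosporine kills, call a culture killed when TAP20 raises its dead fraction by a preset margin, say 30 percentage points, in each run. Cultures below that margin, including those with smaller but living spheres, count as not killed. I would be fairly confident in those labels for this treatment medium.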